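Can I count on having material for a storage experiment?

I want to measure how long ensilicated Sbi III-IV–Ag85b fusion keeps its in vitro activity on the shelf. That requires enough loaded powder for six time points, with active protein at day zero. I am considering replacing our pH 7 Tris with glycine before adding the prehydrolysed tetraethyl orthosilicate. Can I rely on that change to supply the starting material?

Make the powder in 50 mM glycine at pH 7.4. Yes, it works for this fusion: capture is nearly complete, and the released protein has native-like secondary structure and is active in vitro. In Tris, almost everything can pass through the filter, leaving nothing to store. Adding magnesium gives more precipitate but misses most of the protein, so poor loading could later be mistaken for decay.

Start with duplicate 1 mL reactions at 1 mg/mL and a protein-free blank. Add the precursor at 1:50 and note the pH. An hour later, centrifuge at 14,500 × g, rinse with 200 µL of water, and assay both liquids against buffer-matched standards.

Reproduce that reaction pH at full scale, having confirmed that a 0.7 µm filter retains the particles. Assay the filtrate and dry the powder for 24–48 hours.

Shelf life is still for your experiment to determine. Release a portion at day zero, using hydrofluoric acid precautions with acidified fluoride, and take its activity per milligram of recovered protein as your baseline.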